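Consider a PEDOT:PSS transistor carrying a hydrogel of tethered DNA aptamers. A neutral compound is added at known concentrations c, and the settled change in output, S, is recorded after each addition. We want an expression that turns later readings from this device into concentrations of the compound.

A DNA layer of charge Q, thickness t, area A and permittivity ε has capacitance C = εA/t and offsets the gate by roughly Q/C = Qt/(εA). Neutral binding preserves Q, so the signal follows the thickness change. Multiplying by occupancy, with apparent dissociation constant K, gives S = Smax·c/(K + c), where Smax scales roughly with t(bound) − t(unbound).

Unbound thickness depends on temperature, so Smax can be negative, zero or positive despite binding. Subtracting a baseline cannot correct this multiplier. Therefore, titrate across temperatures, operate where Smax is clearly nonzero, and calculate c = K·S/(Smax − S) with parameters fitted there.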